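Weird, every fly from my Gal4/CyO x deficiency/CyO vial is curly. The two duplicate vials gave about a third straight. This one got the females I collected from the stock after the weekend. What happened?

Most likely those females weren't virgins. Over the weekend they would have mated with their Gal4/CyO or deficiency/CyO brothers. If that stock's non-balancer chromosome is homozygous lethal, every surviving offspring from those matings is curly, because CyO/CyO dies too. Your duplicates gave the expected third, so the cross itself works.

1. Look at the mothers' stock. If it is all curly, this explanation fits. If it normally gives straight homozygotes, prior mating should have given some too, so suspect females from the wrong stock.
2. Check how many you scored. Five curly flies could be chance, but thirty effectively couldn't. Remating usually yields some intended offspring, so the added males probably contributed little.
3. Discard that vial and use the duplicates, since you can't trust its genotypes.
4. If you need more, clear the stock completely and collect within eight hours at 25°C, or about 16 hours at 18°C. Hold the females for three or four days and check for larvae before crossing. Eggs alone are fine, as virgins lay them too.

On Mondays, take only pale females with the dark meconium spot visible in the abdomen, or clear first thing and collect that afternoon.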